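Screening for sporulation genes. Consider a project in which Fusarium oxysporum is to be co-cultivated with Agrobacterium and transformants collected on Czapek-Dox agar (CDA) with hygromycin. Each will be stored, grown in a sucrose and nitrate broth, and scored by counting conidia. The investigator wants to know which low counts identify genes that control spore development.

A fungus that cannot nourish itself may make few spores even when its developmental machinery is intact. Recovery on minimal CDA seems to exclude this, but such selection can yield mutants that afterward grow only on rich medium. Growth must therefore be tested with each strain on its own.

Establish single-spore, bacteria-free cultures of the hits and parent on rich medium. Wash the conidia to remove carried-over nutrients and bring all suspensions to 10^7/ml, concentrating those from sparse producers. Spot 2 μl, well spaced, on potato dextrose agar and on CDA lacking antibiotics and supplements. Compare colony diameter and appearance after 7 days at 25°C.

A strain impaired on both has a general defect, and its counts should be related to biomass. For one impaired only on CDA, first test whether ammonium in place of nitrate, or added amino acids, vitamins and nucleobases, restores growth and sporulation. This pattern alone does not identify a biosynthetic gene, as peroxisome mutants can share it. Strains that grow normally but sporulate poorly are the best developmental candidates and should proceed to complementation.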